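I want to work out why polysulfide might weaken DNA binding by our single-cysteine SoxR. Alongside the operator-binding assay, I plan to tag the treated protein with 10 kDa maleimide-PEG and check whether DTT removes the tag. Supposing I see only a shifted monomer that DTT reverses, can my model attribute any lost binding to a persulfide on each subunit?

The natural first move is to equate a removable tag with a persulfide. However, polysulfide-treated single-cysteine SoxR gives that pattern even when the same sample runs wholly as a dimer untagged. Load an untagged portion on the same non-reducing gel, without boiling.

A dimer that vanishes on tagging has three possible explanations, with no clear favourite: tagging splits a sulfur bridge, it blocks persulfides that would couple during sample preparation, or it captures pieces of a disulfide opened by leftover polysulfide. If your lanes conflict, keep both persulfide and bridged forms in your binding model.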